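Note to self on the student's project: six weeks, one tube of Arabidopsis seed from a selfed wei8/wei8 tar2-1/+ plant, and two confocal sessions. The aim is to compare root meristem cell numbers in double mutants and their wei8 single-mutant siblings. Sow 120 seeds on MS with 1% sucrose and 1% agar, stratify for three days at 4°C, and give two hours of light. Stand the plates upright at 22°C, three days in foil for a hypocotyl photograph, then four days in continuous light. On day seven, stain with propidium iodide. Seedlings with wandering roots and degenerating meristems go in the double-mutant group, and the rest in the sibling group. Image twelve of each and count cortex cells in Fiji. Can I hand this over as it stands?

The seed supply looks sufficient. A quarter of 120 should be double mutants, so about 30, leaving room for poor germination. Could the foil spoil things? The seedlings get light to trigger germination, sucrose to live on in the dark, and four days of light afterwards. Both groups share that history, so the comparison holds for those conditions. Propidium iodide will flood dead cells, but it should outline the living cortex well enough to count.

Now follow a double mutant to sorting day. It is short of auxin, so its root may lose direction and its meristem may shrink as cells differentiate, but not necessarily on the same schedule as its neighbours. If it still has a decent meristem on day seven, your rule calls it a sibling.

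Then follow a sibling through the same week. It also lacks WEI8, and your rule assumes that its remaining auxin production will keep the root straight and the meristem intact. Does that hold on upright plates after a spell in the dark? Reasoning can identify the assumption, but it cannot tell you whether it fails. Only experiment supplies the answer, and the little evidence there is indicates that three dark days and four light days on vertical plates give wei8 alone wandering roots and degenerating meristems. The same schedule is much gentler on horizontal plates, for reasons that aren't understood.

So you could fill your double-mutant group with siblings, and still find fewer cells in it because you chose it for poor meristems. Finding well over a quarter of the seedlings affected would be the visible warning.

Don't hand it over yet. Have the student lay the plates flat, number the seedlings and let tar2-1 PCR after imaging define the groups. Stagger the sowing for the two sessions and image about 48 seedlings in all, without choosing by root appearance. You should get roughly twelve of each homozygous class. Keep the heterozygotes separate, since you can't assume that one TAR2 copy behaves like two.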